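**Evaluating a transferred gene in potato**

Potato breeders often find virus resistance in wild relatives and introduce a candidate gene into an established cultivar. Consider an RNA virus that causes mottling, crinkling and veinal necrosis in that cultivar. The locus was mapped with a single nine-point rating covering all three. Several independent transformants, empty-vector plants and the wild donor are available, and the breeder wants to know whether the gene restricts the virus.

A rating that served for mapping can mislead once a gene is removed from its donor. Alone, the gene may lower virus by an order of magnitude and relieve one symptom, yet leave another severe enough to determine the rating. Requiring the donor's appearance then rejects real resistance.

Record mottling, crinkling and necrosis as three traits. Grade each blind, beside mock-inoculated plants of the same clone, as absent (1), faint (2), clear on at least two leaves (3), widespread (4) or severe throughout (5). Repeat as disease develops, and keep the traits apart during analysis. Compare each with the empty-vector plants using Mann–Whitney tests adjusted for multiple comparisons.

Measure viral RNA in young leaves by RT-qPCR and divide the control load by each transformant's load. Resistance is supported when independent transformants reproducibly contain less virus and improve in one or more traits. Unchanged traits indicate incomplete protection, whereas improvement without less virus suggests tolerance.

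This separation of symptoms has little documentation across hosts. Plot each trait against load to learn whether it occurs in your cultivar.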